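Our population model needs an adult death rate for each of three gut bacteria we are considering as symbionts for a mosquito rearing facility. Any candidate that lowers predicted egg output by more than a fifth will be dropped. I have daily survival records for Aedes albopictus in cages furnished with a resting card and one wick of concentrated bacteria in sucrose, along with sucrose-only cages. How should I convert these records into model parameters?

Rates fitted to those records could make you discard a harmless candidate. With concentrated bacteria as the sole drink, mortality includes the cost of lacking clean water, which the control cages never paid. That cost can range from a few days of life to well over a week depending on the strain, so no common correction will work. Evidence is limited and comes from another Aedes species, so check directly.

Rerun every candidate and the control from one cohort, with and without a separate sterile water wick refreshed daily. Keep sugar renewal identical, and offer exposed cages no clean sugar. Plate about six guts per group from spare cages on day one or two, and again later, because a candidate may look safe merely through low intake or clearance.

Calculate each treatment's gain in median survival from water, and test the strain-by-water interaction with cage and cohort accounted for. Fit age-specific death rates separately for each condition. Apply your egg threshold using the rates with water, provided colonization holds, and present the others as a water-restricted scenario.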